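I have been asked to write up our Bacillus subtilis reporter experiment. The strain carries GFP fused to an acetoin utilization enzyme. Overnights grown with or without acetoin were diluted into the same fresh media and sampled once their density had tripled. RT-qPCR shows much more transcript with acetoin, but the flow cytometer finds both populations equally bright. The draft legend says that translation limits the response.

Why is my control bright? A third of its biomass came from the overnight, and stable protein outlasts mRNA. That overnight could have made acetoin and induced the enzyme even more strongly than the supplemented one, which may have exhausted its supply early. Matching the media cannot exclude this, nor could an absence of classic stationary-phase markers.

I will run both overnights through the cytometer, then repeat after about eight exponential doublings. If inherited protein hid the induction, the populations should separate. Meanwhile, my legend will name carryover as plausible.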